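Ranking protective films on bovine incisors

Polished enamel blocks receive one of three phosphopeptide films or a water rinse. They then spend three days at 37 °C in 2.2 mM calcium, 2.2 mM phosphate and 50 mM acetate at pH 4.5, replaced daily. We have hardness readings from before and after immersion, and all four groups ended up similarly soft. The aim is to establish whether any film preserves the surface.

At pH 4.5, this bath is undersaturated with respect to enamel mineral. Similar concentrations near pH 7.6 can deposit disordered crystals everywhere and hide a useful template, which would justify about six days of retesting in artificial saliva. Here the liquid dissolves enamel, so analyze the experiment as an ordinary acid challenge.

1. Calculate each block's percentage hardness loss as 100 × (before − after)/before, because teeth differ in starting hardness.

2. Use one averaged value per block, since neighboring indents are not independent replicates. Account for blocks cut from the same tooth.

3. Compare each film with the water control, adjusting for the three comparisons. The control shows how much softening occurs without protection.

4. Give confidence intervals for the differences, so that readers can see whether a useful benefit has been excluded.

5. If no film reduces the loss, report no detectable protection against this challenge. There is no reason to repeat the work in a medium that deposits mineral more slowly.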